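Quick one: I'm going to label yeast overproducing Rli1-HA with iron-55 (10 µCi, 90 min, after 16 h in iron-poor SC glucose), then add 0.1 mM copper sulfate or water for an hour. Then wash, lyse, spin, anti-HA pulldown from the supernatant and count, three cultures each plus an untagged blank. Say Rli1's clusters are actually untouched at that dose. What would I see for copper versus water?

Counts in an HA pulldown reflect both the iron per Rli1 molecule and how much Rli1 you recover, so copper could in principle lower them by depleting the soluble protein. But you're labelling first, and 0.1 mM copper for an hour is a mild exposure for yeast in SC. Slower synthesis wouldn't remove the labelled Rli1 already there. Copper would have to degrade or aggregate a sizeable share of an abundant, overproduced protein within that hour, all while leaving its clusters intact, and that's unlikely at this dose. Both sets also take up their iron-55 under identical conditions before you treat them.

So you'd see about the same counts for copper and water, with both well above the untagged blank. After subtracting that blank, and with equal amounts of extract going into each pulldown, the copper-to-water ratio should sit near 1. As a rough guess, individual cultures might scatter by 10 to 20%, with the two sets of three overlapping and no consistent drop with copper.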